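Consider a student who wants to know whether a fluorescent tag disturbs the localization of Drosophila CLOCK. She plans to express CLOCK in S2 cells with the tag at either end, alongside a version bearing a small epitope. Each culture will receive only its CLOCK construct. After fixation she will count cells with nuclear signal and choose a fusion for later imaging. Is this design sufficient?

Whether a localization assay needs an added import factor depends on the protein being imported. PER and TIM require importin α1, and in an S2 subline where their entry is slow and incomplete, supplying more brings them in sooner and more fully. Anyone who meets that pattern with those proteins should compare cultures with and without full-length importin α1 before interpreting differences between constructs.

The protein here is CLOCK, which stays nuclear in S2 cells even when importin α1 is knocked down. Although it belongs to the same circadian circuit, it does not share that sensitivity with PER and TIM. There is no reason to supplement these cultures, and the ordinary procedure applies.

First, seed cells from one culture at equal density and transfect equal amounts of the three constructs. Keep an untransfected well to establish background fluorescence and nonspecific staining.

Second, allow the same expression time in all wells and fix them together. Immunostain the epitope-tagged reference, and counterstain DNA in every sample to define the nuclei.

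Third, choose fields using the DNA channel, so that the CLOCK pattern does not influence the selection. Image through the center of the nuclei without saturating the detector.

Fourth, code the images and classify at least 100 expressing cells per construct as nuclear, uniform or cytoplasmic. Apply the same rules for excluding damaged or extremely bright cells throughout, and repeat with independent transfections.

Finally, compare each fusion with the reference. If one gives diffuse signal, check by immunoblot that it is intact, since a cleaved fluorescent protein can spread through both compartments. An intact fusion that is consistently less nuclear suggests interference from the tag.

The student should proceed with her CLOCK constructs alone and choose the intact fusion whose distribution best matches the reference.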